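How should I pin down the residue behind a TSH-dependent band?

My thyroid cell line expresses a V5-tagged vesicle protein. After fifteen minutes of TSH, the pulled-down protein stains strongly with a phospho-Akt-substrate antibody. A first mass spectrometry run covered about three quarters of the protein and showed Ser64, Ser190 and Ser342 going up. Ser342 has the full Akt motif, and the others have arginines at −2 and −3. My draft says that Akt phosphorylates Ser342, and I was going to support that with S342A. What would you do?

Make combined mutants as well as S342A, and expect S342A alone to keep the band. Akt-substrate antibodies nominally need arginines at −3 and −5, but they can also bind PKA-type sites like your Ser64 and Ser190. One full match can therefore coexist with several detected sites, and closeness to the motif will not tell you their shares.

1. Complete the candidate list. Compare treated and untreated protein using a second protease to reach the missing quarter. Keep every responsive site with basic residues just upstream, and note any remaining gaps.

2. Prepare each single mutant, the pairs and the triple. Run them beside wild type, both with and without TSH.

3. Divide each phospho-signal by the V5 signal from the same pull-down. Using those ratios, calculate the retained fraction as (mutant with TSH − mutant without) / (wild type with TSH − wild type without).

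4. Keep combining substitutions, including any new candidates, until induction is at background. Check that this mutant still functions. The result implicates the group, so put sites back one at a time if you need to show that each is detected.

5. Confirm each site on the endogenous protein with a site-specific antibody that fails to bind the corresponding mutant. A motif band persisting on S342A is no evidence against phosphorylation of Ser342.

6. Test the kinase before keeping Akt in your draft. TSH raises cAMP, and PKA can phosphorylate even a full Akt consensus site. Compare forskolin with insulin, and try TSH with a PKA inhibitor or an Akt inhibitor. Blot known substrates of each kinase to show that the treatments worked.

The mutant evidence for this behaviour is qualitative and covers very little ground, so your panel is the real check. A single substitution could still erase the band if your antibody recognizes only one of the phosphorylated sites.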